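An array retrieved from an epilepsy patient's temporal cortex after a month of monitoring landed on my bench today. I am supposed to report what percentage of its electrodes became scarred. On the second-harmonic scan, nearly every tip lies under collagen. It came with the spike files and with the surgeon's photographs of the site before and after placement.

Pia keeps its vessel pattern when pulled off with an array, and its collagen lights up just as scar does. Counting covered tips could therefore mislabel nearly this whole device. I will trace the vessels, mirror them, and align them with the implant site photographed before placement. Matching tissue is pia and leaves my scar count, though scar could coexist. Large spikes there through the last sessions support displacement at removal, while poor recordings leave failed penetration possible. Support for this test is limited, so I will confirm that offset alignments fit worse.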